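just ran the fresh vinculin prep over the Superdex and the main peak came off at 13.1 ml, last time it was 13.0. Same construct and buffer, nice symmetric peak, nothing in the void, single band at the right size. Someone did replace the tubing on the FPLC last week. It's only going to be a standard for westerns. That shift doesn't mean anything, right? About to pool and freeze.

Right, it means nothing. A 0.1 ml shift is within normal run-to-run variation, and new tubing could easily account for it. With a symmetric peak, an empty void and a single band at the right size, go ahead and pool.

Measure the pool's concentration and snap-freeze small aliquots for storage at −80 °C. Since it's a western standard, it's also handy to freeze some already diluted in sample buffer. Around 5 to 20 ng per lane is a good starting point.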